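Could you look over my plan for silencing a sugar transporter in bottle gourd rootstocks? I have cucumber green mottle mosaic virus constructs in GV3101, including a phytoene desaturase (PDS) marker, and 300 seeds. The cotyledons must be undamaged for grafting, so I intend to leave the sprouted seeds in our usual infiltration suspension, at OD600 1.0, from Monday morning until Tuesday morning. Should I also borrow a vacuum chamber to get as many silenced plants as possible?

Lower the OD600 to 0.4 and leave the chamber for now. Your usual density belongs to leaf infiltration. When seeds spend a day in the bacteria, silencing peaks much lower, and 1.0 could leave you with only about a quarter as many silenced plants. Stress or defence responses may explain this, but the cause is unproven.

1. Grow the cultures with antibiotics at 28°C for about 24 hours.
2. Resuspend in 10 mM MES, 10 mM MgCl2 and 100 µM acetosyringone.
3. Calculate stock volume as final volume × 0.4 / stock OD600. For 100 mL from a stock reading 1.0, mix 40 mL with 60 mL of buffer.
4. Soak the sprouted seeds for one day and sow them, without wounding, surfactant or antioxidants.
5. At about three weeks, score true-leaf bleaching in the PDS plants against empty-vector plants treated at the same density.
6. Confirm transporter knockdown by RT-qPCR in the relevant tissue at grafting age.

Evidence for the exact optimum is limited. If your cultivar is untested, first compare small replicate batches at 0.2, 0.4, 0.6, 0.8 and 1.0.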